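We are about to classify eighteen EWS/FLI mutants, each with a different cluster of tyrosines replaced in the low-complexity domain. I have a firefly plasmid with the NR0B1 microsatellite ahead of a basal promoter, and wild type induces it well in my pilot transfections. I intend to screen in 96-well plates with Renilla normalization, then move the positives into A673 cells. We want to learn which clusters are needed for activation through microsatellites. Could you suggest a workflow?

Screen all eighteen on the native NR0B1 promoter alongside your isolated repeat, starting with the first plate. A mutant can appear almost dead on the repeat alone but reach wild-type output in native context, so advancing only your current positives could discard partly functional proteins.

Put about 1.6 kb of promoter, including the same repeat allele and the start site, into a promoterless firefly vector. Make repeat-free versions of both reporters to test repeat dependence. Include wild type, empty vector and an EWS-domain deletion, at comparable protein levels.

Within each reporter, F is firefly/Renilla relative to empty vector, and relative activity is (F_mutant − 1)/(F_wild-type − 1). Let the deletion replicates define failure. Two passes mean active, one means context-dependent, and none means inactive in these assays.

Take representatives of every class into A673 knockdown and rescue with RNA sequencing, since full native-reporter activity can accompany only partial endogenous rescue. Assay colony formation separately. The warning rests on a single mutant and promoter, so your panel may or may not contain such cases.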